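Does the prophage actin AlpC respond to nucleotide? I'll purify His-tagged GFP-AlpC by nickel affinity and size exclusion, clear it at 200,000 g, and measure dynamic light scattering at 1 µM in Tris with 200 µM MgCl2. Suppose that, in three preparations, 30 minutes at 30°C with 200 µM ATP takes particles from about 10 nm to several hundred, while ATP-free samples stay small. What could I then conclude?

The high-speed spin removes large aggregates at the outset, and the ATP-free samples show that 30 minutes at 30°C does not by itself make the protein clump. A shift from about 10 nm to several hundred in three preparations is therefore a large, reproducible effect of adding ATP.

Could the GFP on every subunit be misleading me? A bulky tag can hinder contacts between actin subunits, but that would tend to suppress assembly, which would matter mainly if I saw nothing. To create this result, GFP would have to make the protein associate only when ATP is present. It has no ATP-binding site, its weak self-association is negligible at 1 µM, and it is equally present in the samples that stay small. The tag might shift the rate or extent of assembly, but the nucleotide response belongs to the actin.

I could conclude that AlpC does respond to nucleotide: with magnesium present, ATP drives it into large assemblies, as expected for an actin that polymerizes on binding ATP.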